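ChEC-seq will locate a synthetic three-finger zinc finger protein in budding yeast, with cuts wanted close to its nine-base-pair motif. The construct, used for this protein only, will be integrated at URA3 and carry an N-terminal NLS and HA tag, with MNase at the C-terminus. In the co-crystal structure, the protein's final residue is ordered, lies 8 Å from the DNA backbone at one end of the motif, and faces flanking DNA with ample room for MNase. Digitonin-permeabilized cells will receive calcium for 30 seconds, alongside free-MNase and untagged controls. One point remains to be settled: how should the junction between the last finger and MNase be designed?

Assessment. The junction has to let MNase reach DNA while keeping cleavage near the motif. Long linkers are useful when a terminus is buried, distant from DNA or of unknown position, or when one cassette must serve many proteins. Here the construct serves one protein, whose ordered terminus sits 8 Å from the backbone and points toward open flanking DNA. Additional length would mainly widen the region that can be cut.

Direct fusion is the opposite possibility. However, the last finger ends in a helix that carries zinc ligands, and the nuclease must rotate to place a phosphate in its active site. Room for the domain does not guarantee that orientation, and a rigid helical spacer could fix the wrong one. Five glycine and serine residues provide a swivel with up to roughly 17 Å of extension, supplemented by the mobile first residues of mature MNase.

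Stability during growth could matter, since cleavage of the junction would release untethered nuclease, and a harmful fusion could select for cells that lose expression. A short, uncharged linker offers little for proteases to attack, though, and resting calcium in yeast is far below what MNase needs. Neither concern favours a different junction.

Digestion also continues after the first cut, so ends can be trimmed and cuts at accessible DNA accumulate as the fusion dissociates and diffuses. Those effects depend mainly on enzyme abundance and calcium exposure. The 30-second pulse limits them, and the free-MNase control reports the accessibility and sequence bias. The enzyme's preference for A/T-rich DNA may shift individual cuts by a few bases, which still leaves them beside the motif.

The design is therefore a single short flexible linker, GGSGS, joining the final ordered residue to mature MNase, with the NLS and HA tag remaining at the N-terminus. Cleavage concentrated in the adjacent flank, mostly on the side the terminus faces, is very likely. The construct can be built without a linker series or further controls.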